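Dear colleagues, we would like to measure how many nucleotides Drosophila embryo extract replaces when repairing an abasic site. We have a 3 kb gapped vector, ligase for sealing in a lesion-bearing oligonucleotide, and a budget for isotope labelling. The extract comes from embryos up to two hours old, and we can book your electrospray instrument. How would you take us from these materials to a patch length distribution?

Thank you for the details. Your substrate will be finished in a tube, so the construction method will decide its shape. Proteins can treat chemically identical molecules differently according to shape, and a preference created at the bench can then pass for a fixed property of the pathway.

Sealing with ligase gives relaxed circles. In Xenopus egg extract, with a GC-rich downstream sequence, these yield almost no uracil repair patches above 2 nt, whereas about two-thirds exceed that length on supercoiled DNA, and abasic repair lengthens too. Altered protein assembly before incision is the probable explanation. You might therefore underestimate long-patch repair, although this is only a suspicion for flies, and human extract responds only modestly. Don't count on the extract's own topoisomerases to erase the difference.

We suggest making both forms. After ligation and exonuclease cleanup, give half the DNA gyrase and ATP for about three hours at 37°C, and mock-treat the other half. Phenol-extract and precipitate each, then check them on an intercalator-free gel. Build ¹³C/¹⁵N nucleotides into the 5′ and 3′ flanks in separate substrates, since downstream labels miss upstream excision. Assay the forms together, with the lesion uncut, starting near 150 nM plasmid and 1.5 µg/µl protein. If topology matters in your extract, the paired distributions should differ.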